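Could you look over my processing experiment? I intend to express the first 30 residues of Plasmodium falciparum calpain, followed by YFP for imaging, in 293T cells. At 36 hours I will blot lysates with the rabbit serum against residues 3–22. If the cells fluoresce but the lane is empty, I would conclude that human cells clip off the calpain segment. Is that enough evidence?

No. In 293T cells, this serum misses short calpain-YFP fusions that are intact but acylated, and it detects their unacylated counterparts. The block depends on Gly2, although that residue lies outside the immunogen, and it persists on a denaturing gel. Whether myristate itself or palmitate on nearby cysteines obstructs binding is unsettled, but the plan is the same either way.

1. Make a G2A version, which loses both lipids, and transfect it in parallel with wild type.
2. Lyse in RIPA with 5 mM EDTA and protease inhibitors. Run SDS-PAGE, transfer to nitrocellulose and block in 5% milk.
3. Probe with rabbit anti-GFP at 1:5,000. This step matters most, because the tag reports the fusion whatever lipids it carries.
4. Strip, reprobe with the serum at 1:250, and divide serum signal by tag signal for each construct.

Expect anti-GFP bands of about the same size for both constructs, with a much lower ratio for wild type. Read that as blocked recognition, and use the anti-GFP band to measure your fusion.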